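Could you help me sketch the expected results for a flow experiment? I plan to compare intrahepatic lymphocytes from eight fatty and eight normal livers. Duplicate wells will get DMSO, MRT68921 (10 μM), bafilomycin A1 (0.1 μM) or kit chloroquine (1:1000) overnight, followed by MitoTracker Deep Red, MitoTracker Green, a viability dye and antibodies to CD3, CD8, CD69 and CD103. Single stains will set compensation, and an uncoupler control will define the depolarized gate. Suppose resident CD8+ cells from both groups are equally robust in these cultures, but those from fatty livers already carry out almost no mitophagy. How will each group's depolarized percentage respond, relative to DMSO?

Normal-liver resident CD8+ cells should show a clear rise in depolarized percentage with each inhibitor, whereas fatty-liver cells should change little from their own DMSO value, which will probably already be higher.

MRT68921 blocks autophagy initiation through ULK1/2, while bafilomycin and chloroquine block lysosomal degradation. Cells that normally clear damaged mitochondria therefore accumulate them overnight and shift into the Green-high, Deep Red-low gate. Fatty-liver cells have almost no clearance left to block. The drugs can also stress mitochondria directly, but in equally robust cells that should add a similar background to both groups. Plot each donor's inhibitor-minus-DMSO difference, and expect it to be larger for normal livers.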